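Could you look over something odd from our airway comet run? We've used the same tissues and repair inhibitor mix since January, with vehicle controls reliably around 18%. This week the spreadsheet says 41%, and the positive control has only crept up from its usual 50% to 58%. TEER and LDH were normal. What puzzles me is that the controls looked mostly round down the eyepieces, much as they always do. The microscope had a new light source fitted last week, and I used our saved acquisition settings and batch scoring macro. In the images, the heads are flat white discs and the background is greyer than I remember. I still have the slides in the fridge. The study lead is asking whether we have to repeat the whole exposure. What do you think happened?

The new light source is very probably saturating your camera. Flat white heads mean clipped pixels, so head DNA is undercounted while faint halo and background get scored as tail. Controls suffer most because their heads are brightest, which explains the smaller rise in your positive control. Tell the study lead that reimaging will probably be enough.

- Check the raw images first. Head pixels stuck at the maximum, such as 255 or 4095, confirm saturation, and rescoring those files cannot recover the signal.
- Reduce lamp power, exposure or gain until the brightest control heads reach about 70 to 80% of full scale. Set this on a spare area to limit bleaching.
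- Reimage every slide at that setting soon, keeping them dark and humid meanwhile and restaining if faded.
- Check the macro's background threshold and head outlines on a dozen comets before running the batch.

If vehicle values return to about 18%, use the new scores, keep the originals and record why they were replaced. If they stay high, score coded slides interactively, alongside an older slide if you have one. Repeat the exposure only if the tails prove real or the gels have deteriorated.

Save the new settings and warn anyone else who has measured fluorescence since the lamp was changed.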